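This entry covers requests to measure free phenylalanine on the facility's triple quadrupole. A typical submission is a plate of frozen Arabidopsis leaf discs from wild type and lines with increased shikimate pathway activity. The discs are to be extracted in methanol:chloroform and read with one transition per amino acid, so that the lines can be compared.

1. Work cold and separate phases with 1% 2-amino-2-methyl-1-propanol, pH 10. Without buffer, about half of any arogenate becomes phenylalanine, inflating readings up to sixfold.
2. Freeze-dry, then redissolve in 80% methanol with 1 mM NaOH. Both measures together leave 1–5% conversion.
3. Resolve arogenate chromatographically and assign phenylalanine by retention time. On an Orbitrap, arogenate yields ions that fragment like phenylalanine. Its behaviour here is unestablished, so inject both standards.
4. For new material, also process split portions with water and no NaOH. If phenylalanine rises while tyrosine and tryptophan agree, report the alkaline values.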